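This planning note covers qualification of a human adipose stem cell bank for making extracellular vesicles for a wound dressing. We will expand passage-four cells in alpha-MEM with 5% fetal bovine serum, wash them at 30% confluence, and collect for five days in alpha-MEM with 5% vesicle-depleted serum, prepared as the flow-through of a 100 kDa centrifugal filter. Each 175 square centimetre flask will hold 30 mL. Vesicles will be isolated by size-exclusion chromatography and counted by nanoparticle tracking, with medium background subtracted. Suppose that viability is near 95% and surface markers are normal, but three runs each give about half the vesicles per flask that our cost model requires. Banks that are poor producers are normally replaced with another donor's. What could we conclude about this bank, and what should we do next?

Does half the required yield make this a poor bank? Yield per flask depends on cell number, output per cell and recovery. Three matching runs show that the shortfall is reproducible, but all three share one process.

Could the cells be dying or losing their identity? The viability and markers argue against both, although neither shows that the cells multiplied.

Could measurement explain it? Medium background is subtracted and should be small after ultrafiltration. Column losses are possible, but nothing suggests unusual ones, and another donor would not cure them.

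What does the filter remove besides vesicles? A 100 kDa membrane retains lipoproteins, large attachment proteins, carrier-bound growth factors and often much of the albumin. Medium with 5% flow-through may therefore be far poorer than medium with 5% serum.

Would that matter here? It might matter little during a short collection from a full flask, but these cells are washed at 30% confluence and spend five days in it. If they stalled there instead of growing steadily to 90%, average coverage would be 30% rather than (30 + 90)/2 = 60%. That illustration alone would halve the yield from viable cells secreting normally. I cannot tell whether it happened without counts.

So what would I conclude and do? The bank misses the target in this process, but has not been shown to be a poor producer. I would keep it and run matched flasks in the present medium and in medium whose serum was depleted by ultracentrifugation, which preserves more protein. I would count cells at the start, middle and end to obtain vesicles per cell per day, and process a cell-free blank for each medium, since their backgrounds will differ.

I expect better growth and yield with the richer serum, with moderate confidence. Replacing the donor becomes reasonable if yield stays low there too.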